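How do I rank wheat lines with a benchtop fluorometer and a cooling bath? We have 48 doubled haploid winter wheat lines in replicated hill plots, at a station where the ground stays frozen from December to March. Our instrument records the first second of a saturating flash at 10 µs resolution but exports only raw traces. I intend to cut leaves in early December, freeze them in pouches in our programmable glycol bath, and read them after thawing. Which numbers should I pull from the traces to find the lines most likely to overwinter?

Accepted answer: Your equipment will do, but move the cutting date to February. Newly hardened leaves give rankings only weakly related to survival. Leaves that have been through weeks of outdoor frost predict it considerably better, even when you pick only healthy ones. Their photosynthetic membranes may need real freezes before they reflect the hardiness of the plant, although that is unproven.

1. Before spring growth, collect about ten unblemished leaves per line across your replicates. Seal them with a little ice to start freezing.
2. With the bath dark, ramp from 0 to −18 °C at 1.5 °C per hour. Hold for four hours, then return to 2 °C at that rate.
3. Leave them in darkness at room temperature for 30 minutes, then flash them.
4. Extract the initial level Fo, F300 at 300 µs, FJ at 2 ms, and the maximum Fm.
5. Compute φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo).
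6. Rank on trapping, TRo/CS = φPo × Fo, electron transport, ETo/CS = φPo(1 − VJ)Fo, and the reaction-center densities, RC/CSo = φPo(VJ/Mo)Fo and RC/CSm = φPo(VJ/Mo)Fm. Higher means hardier, and these are more dependable than Fv/Fm.

You can vet the run that same day. Across line means, all four should correlate negatively with dissipation, DIo/CS = Fo − TRo/CS, at roughly −0.4 to −0.8. If any sign is positive, the plants probably need more winter, so cut again later.

If that passes, look for positive correlations with ETo/RC = (Mo/VJ)(1 − VJ), usually above 0.7. Their absence warns of heavy field injury but does not condemn the run. Both checks were worked out after the fact, so verify your favorite lines by freezing whole plants and scoring regrowth.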